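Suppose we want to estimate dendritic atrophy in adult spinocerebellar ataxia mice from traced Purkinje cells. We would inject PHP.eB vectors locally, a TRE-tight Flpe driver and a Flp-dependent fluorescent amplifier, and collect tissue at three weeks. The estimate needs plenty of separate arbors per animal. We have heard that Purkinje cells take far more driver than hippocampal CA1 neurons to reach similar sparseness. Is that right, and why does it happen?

Yes, they take roughly 30–300 times more. Start from the switch: Flpe turns cells on, probably more readily in those receiving more viral genomes, and driver dose sets the labelled fraction in CA1. Yet the sparseness that driver:amplifier ratios of 1:10,000–1:1,000 give there comes near 1:30 in Purkinje cells. Promoter activity, TRE leakiness, or viral spread and uptake might explain the gap. One region's dose therefore cannot be assumed for another. Before measuring atrophy, compare 1:30, 1:300 and 1:3,000, changing only the driver and counting against an infection marker. Try 1:30 first.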